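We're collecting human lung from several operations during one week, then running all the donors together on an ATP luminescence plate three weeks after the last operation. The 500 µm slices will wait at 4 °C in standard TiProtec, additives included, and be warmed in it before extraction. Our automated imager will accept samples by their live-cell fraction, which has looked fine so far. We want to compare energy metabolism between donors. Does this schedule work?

Omit the iron chelators, deferoxamine and LK 614. Across your three-to-four-week wait, they can lower lung slice metabolism roughly two- to fivefold, so your earliest donors could look weakest simply from storage. Your imager would still accept them, because membranes stay intact.

The evidence is thin and comes from dye reduction, so verify it for ATP. Split spare punches from each donor between both formulations, store them for 21 and 28 days, and warm them in place for three hours. Use whichever retains more blank-corrected ATP relative to that donor's fresh punches.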